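When wild-type mice or macaques receive blood products from vCJD-infected donors intravenously, testing only brain and spleen for protease-resistant prion protein (PrP) undercounts transmission. Expect over half of neurologically sick recipients overall to be blot-negative. Some sick mice have PrP deposits confined to the spinal cord, visible only by immunohistochemistry. Others have brain lesions with no detectable abnormal PrP, and most macaques with spinal disease also stain negative. Cord staining therefore closes only part of the gap.

At least some of these animals carry prions: tissue from blot-negative sick mice transmits disease, sometimes as classical vCJD. Some healthy-looking aged mice given infected macaque blood also have spinal deposits, although their infectivity isn't established.

In mice, blot-negative forms are a larger share of disease after plasma than after buffy coat. Soluble infectivity might select different prion variants, or a lower dose of ordinary prions might explain it. On very limited evidence, leukodepleted infected blood gives macaques spinal disease instead of classical vCJD.

To score such an experiment:

1. Include equally old controls given uninfected blood from the same donor species. Record limb and tail weakness, and hand clumsiness in macaques.
2. Collect brain with brainstem, spleen, and cervical, thoracic and lumbar cord with dorsal roots, including from healthy survivors. Keep fixed and frozen tissue.
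3. Add PrP immunohistochemistry, including cord, whatever the blots show. SAF-32 is a workable antibody in mice. Check staining against positive and aged negative cord.
4. Score spongiform change and vacuolation blind, by brain region and cord level. In macaques, also look for bilateral necrosis-like lesions in lower cervical cord and brainstem. If controls look the same, suspect age, foreign blood or artefact.
5. Treat unexplained signs or lesions without abnormal PrP as suspected disease. Exclude other causes and bioassay some cases, scoring recipients the same way, since transmission is partial and often blot-negative again. Negative amplification assays (PMCA or RT-QuIC) cannot clear cases, because they miss infectious macaque tissue.

Crude brain homogenate from classical primate or mouse cases gives blot-positive disease, so those positive controls cannot validate your scoring for blood. Soluble brain fractions sometimes give blot-negative disease, as reportedly does first intracerebral passage of cattle BSE into mice. Whether these forms occur after prion-removal filters, with other strains or in humans isn't established, so check in any blood transmission experiment.

Before calling an animal negative or a filter protective, assess signs, brain and cord lesions, and PrP staining alongside the blots. Report attack rates with and without the spinal-only, symptom-free and suspected cases.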